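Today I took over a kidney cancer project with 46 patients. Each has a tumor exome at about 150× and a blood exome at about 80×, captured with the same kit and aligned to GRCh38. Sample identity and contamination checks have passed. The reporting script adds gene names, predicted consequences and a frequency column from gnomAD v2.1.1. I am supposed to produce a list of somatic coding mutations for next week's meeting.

Does the age of that frequency column matter? It would if I had only tumors and relied on a population lookup to remove inherited variants. Older releases can lack even very common alleles, which then pass as recurrent mutations. In that setting I would combine current exome, genome and local databases.

Here, though, every patient has a blood exome. An inherited allele appears in that person's own normal reads whether or not a database lists it. The gnomAD column only annotates the report, so its gaps will not decide which variants I call somatic.

I will go ahead with ordinary paired calling. Each tumor gets compared with its own blood sample, followed by the caller's standard artifact filters. I will require adequate normal coverage at each reported site, keep coding and splice changes, and inspect the reads behind the main findings. Then I will tabulate mutations by patient and gene. This job does not call for a comparison of database releases or a search for regional panels.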